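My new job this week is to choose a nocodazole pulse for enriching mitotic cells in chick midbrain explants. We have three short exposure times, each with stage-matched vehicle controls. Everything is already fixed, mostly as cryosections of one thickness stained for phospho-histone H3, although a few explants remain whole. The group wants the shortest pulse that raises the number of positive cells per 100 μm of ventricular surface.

That readout assumes the drug leaves the denominator alone. But microtubules keep progenitors tall and narrow, and removing them can spread the surface. In mouse cortex I would expect roughly a quarter more length and hence a fifth less density. Here, that could hide real accumulation and make me choose too long a pulse. Findings differ among labs, and chick may behave differently, so I need measurements for each exposure.

1. I will trace the curved apical surface between matched anatomical landmarks, along the sectioning direction. Fixed-width windows would hide any stretching.

2. Because the tissue is fixed, my expansion factor s is treated length divided by control length. If we repeat this with live imaging, I will divide the treated after/before ratio by the vehicle one.

3. For every treated explant, I will compute s × 100 × count / traced length in μm. Counting all apical mitoses from landmark to landmark would do the same job.

4. I will look for independent signs of spreading, namely thinner walls in the sections and larger ZO-1 outlines in the whole explants, viewed en face.

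5. Those outlines will also reveal spreading perpendicular to my sections. If mean endfoot area grows by about s, the length correction is enough. If it grows by about s², both directions expanded and I must multiply by s². That could turn an apparent loss into a gain.

6. My table will list raw density, s and corrected density, with intervals that include the error in s. Wherever the surface has kept its size, the raw value stands.

Then I can pick the shortest pulse whose corrected density clearly exceeds control. If none does, I cannot call the drug inactive, because it may both hold cells in mitosis and stop new nuclei from arriving. Separating those effects requires following live cells.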